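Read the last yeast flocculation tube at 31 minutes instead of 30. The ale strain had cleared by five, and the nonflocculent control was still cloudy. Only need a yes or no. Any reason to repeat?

No. The ale strain had cleared by five minutes and the control was still cloudy, so the extra minute changes nothing. Record it as 31 minutes and keep the result.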